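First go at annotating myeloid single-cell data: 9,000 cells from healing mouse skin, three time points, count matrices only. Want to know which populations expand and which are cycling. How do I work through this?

I'd use Seurat or Scanpy, annotate all time points together, then compare mice. First check how many biological replicates you have, because one sample per time point makes the results descriptive.

Run scDblFinder per sample and start by removing cells with under 200 genes or over 10 to 15% mitochondrial reads, checking you aren't losing neutrophils, which have little RNA. Log-normalise, take 2,000 variable genes and 30 PCs, and cluster at resolution 0.4 to 0.8. Add Harmony only for clear technical batch effects, since it can erase real changes over time.

Label clusters using several markers: monocytes (Ly6c2, Ccr2, Plac8), macrophages (C1qa, Mertk, Adgre1), resident-like macrophages (Folr2, Lyve1, Cd163), wound macrophages (Spp1, Arg1), neutrophils (S100a8, Csf3r), dendritic cells (Flt3, plus Xcr1 or Cd209a) and Langerhans cells (Cd207, Epcam). SingleR with ImmGen gives a useful second opinion.

For expansion, plot each population's fraction per mouse and test with propeller if replicated. Fractions are relative, so a neutrophil influx makes everything else appear to shrink. Confirm important changes with flow counts.

For cycling, score S and G2/M genes and confirm with Mki67 and Top2a, since scoring overcalls. Dividing cells often form one mixed cluster, so subcluster it with cycle scores regressed out to recover their identities. Don't call them macrophages on Adgre1 (F4/80) alone, since monocyte-derived dendritic cells express it too. Expansion without cycling suggests recruitment or differentiation.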